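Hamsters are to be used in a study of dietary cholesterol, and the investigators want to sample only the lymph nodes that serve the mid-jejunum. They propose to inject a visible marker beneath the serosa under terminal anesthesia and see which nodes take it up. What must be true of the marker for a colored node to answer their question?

Nodes collect marker from wherever it enters lymphatics, so it must stay near the needle yet still drain. In mouse intestine, Evans and Chicago blue fail the first requirement, Pelikan India ink fails the second, and AMI Chinese calligraphy ink meets both, judging qualitatively from single products. That makes AMI the first thing to try in hamsters, where its behavior is unsettled. Inject 10 µl subserosally in the first animal, expecting a compact spot and one or two black nodes at 1 minute. On seeing that, map the remaining hamsters identically.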